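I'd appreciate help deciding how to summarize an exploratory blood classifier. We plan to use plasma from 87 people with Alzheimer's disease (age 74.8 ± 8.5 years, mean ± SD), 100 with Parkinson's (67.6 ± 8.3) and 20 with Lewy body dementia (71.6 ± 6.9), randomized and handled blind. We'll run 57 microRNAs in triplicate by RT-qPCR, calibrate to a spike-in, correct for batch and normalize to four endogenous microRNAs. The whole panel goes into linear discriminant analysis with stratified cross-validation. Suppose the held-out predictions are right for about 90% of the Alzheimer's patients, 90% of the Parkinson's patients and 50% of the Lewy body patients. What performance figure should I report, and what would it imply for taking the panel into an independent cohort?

Your signal starts in patients who differ in age as well as diagnosis. However, a seven-year gap with that spread would separate Alzheimer's from Parkinson's only roughly two-thirds of the time, so age alone cannot explain 90%.

In the tube, red cells and platelets can add microRNA, while extraction and reverse transcription lose some. Your spike-in and endogenous references address shared losses, and randomized handling should make the remainder mostly noise, unless collection differed by diagnosis.

The last place to lose information is the averaging. About 178 of 207 correct gives 86% accuracy, but Lewy body patients contribute under a tenth of that denominator, so missing half of them barely shows.

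I would report cross-validated balanced accuracy of about 77%, against 33% by chance, alongside the three sensitivities and confusion matrix, with 86% as a secondary figure. The Lewy body result is 10 of 20, with a 95% interval of roughly 27–73%. Independent validation is justified, with preprocessing and model locked and more Lewy body patients recruited. Even if the sensitivities hold, overall accuracy will depend on case mix, falling to 77% with equal groups. The panel is promising for Alzheimer's versus Parkinson's, but not yet dependable for Lewy body dementia.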